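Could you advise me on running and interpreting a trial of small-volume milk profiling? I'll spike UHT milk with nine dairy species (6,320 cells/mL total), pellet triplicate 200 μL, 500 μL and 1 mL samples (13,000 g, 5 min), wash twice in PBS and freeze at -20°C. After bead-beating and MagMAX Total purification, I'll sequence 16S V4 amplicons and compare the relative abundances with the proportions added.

At first sight, the reads should roughly mirror your nine species' proportions. But 200 μL holds only about 1,260 cells and 1 mL holds 6,320, roughly 4 to 20 pg of DNA before losses. Could background compete with that? Reagent DNA can, and UHT milk retains DNA from killed bacteria that may have outnumbered your spike. I'd expect foreign taxa and distorted proportions, with reagent contamination and scatter worst at 200 μL. Milk background scales with volume and may include your species, so discarding unexpected taxa won't fix it. Run unspiked milk at each volume, extraction blanks and a much denser spike. At this input, you can't take the abundances at face value.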